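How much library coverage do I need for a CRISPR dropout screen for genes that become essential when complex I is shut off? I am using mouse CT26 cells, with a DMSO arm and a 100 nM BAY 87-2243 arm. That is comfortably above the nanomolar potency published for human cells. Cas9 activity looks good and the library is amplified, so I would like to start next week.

About 500 cells per guide is a common choice, but settle the dose first. At 100 nM, your two arms might be nearly identical however many cells you carry. Published nanomolar potencies can fall a hundredfold or more below what full blockade requires, especially in mouse cells.

Measure CT26 oxygen consumption over a series running to 20 µM or beyond, checking solubility. Follow the drug with oligomycin, an FCCP concentration optimized beforehand, and finally rotenone/antimycin A. Remove the final background rate from each FCCP reading and express treated as a fraction of vehicle. You want the first dose at which essentially nothing remains. A modest growth defect is no substitute for this measurement.

Next, give that dose to parental and Ndufs3 knockout CT26 for three days with pyruvate and uridine. If knockouts grow as well as their vehicle controls, even a high micromolar dose is defensible. Otherwise, your hits could reflect another target.

EVP 4593 seems to shift only about twofold between models, though evidence is limited, so validate it likewise if you switch. Then screen, maintaining coverage at every passage.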